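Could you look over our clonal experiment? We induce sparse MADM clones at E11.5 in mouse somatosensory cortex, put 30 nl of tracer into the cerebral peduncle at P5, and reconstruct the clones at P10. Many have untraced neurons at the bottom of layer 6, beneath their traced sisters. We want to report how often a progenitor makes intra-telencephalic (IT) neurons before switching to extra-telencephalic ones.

Those deep sisters need positive identification first. Small peduncle injections mostly label neurons born at E13.5 and skip the non-callosal E12.5 population, so treating untraced cells as IT can manufacture an IT-first sequence.

In new pups, flood the corpus callosum itself at P5, while transient IT axons remain. Use 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites. Reconstruct clones in the opposite hemisphere at P10, confirm that most upper-layer neurons are filled, and call only callosally labeled sisters IT. List cells that neither route labels separately.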